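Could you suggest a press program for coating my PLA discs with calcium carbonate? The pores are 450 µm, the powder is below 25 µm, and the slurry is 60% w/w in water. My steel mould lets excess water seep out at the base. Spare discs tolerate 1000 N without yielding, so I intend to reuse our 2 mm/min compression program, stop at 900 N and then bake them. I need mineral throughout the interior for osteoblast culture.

Keep the 900 N target, but raise the speed to 100–200 mm/min. Use displacement control for the whole stroke, with no pause or slow final approach. At 2 mm/min you can reach the same load and still get very little coating, however small the particles are relative to the pores. The likely cause, though unproven, is that water has minutes to seep away, thickening the slurry before it enters. Try a spare first, and if the force overshoots, lower the stop trigger while keeping the speed. Cut open a finished disc to confirm that mineral reached the centre.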